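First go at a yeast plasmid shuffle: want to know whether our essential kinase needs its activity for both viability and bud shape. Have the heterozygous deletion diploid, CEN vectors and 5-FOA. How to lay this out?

Build a haploid deletion strain kept alive by wild type on a URA3 CEN plasmid, then shuffle in your alleles.

- Transform the diploid with that plasmid, sporulate and dissect. Keep Ura+ spores carrying the deletion, which should die on 5-FOA.
- Introduce LEU2 CEN plasmids carrying wild type, nothing or kinase-dead (catalytic lysine and aspartate mutants separately), tagged and under the native promoter.
- Grow three transformants each in medium lacking leucine but containing uracil, then spot tenfold dilutions with and without 1 g/L 5-FOA. Score after three days at 30°C.
- Blot beforehand to confirm expression. Rare colonies may be recombinants.

If the mutants live, image log-phase buds. Check substrate phosphorylation before calling either phenotype kinase-independent, especially if only the lysine mutant rescues: some retain a little activity, which may suffice for one phenotype but not the other. If both die, activity is essential, and bud shape needs a conditional allele: deplete degron-tagged wild type over the mutant, or inhibit an analog-sensitive version.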